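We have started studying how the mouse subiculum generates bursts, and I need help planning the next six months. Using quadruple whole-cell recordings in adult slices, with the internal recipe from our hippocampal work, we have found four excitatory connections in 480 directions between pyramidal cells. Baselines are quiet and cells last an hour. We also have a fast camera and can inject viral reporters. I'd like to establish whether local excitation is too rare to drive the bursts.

A paired recording counts only synapses that still transmit after the pipettes have arrived. On the way in, pipettes expel solution, and the ATP and GTP in ordinary recipes may suppress transmission. In rat CA3 this can apparently hide most connections despite excellent recordings. The evidence is slim, the mechanism is unconfirmed, and your synapses may behave differently, so test it before calling excitation rare.

Give most of your time to comparing your recipe with one omitting both nucleotides. Interleave them in separate slices, with equivalent age, temperature, subregion and cell spacing. Budget about 500 directions each to resolve 1% against 4%. Approach with little pressure and few retries, and look for rundown when nucleotides are absent.

Work out connections over tested directions for each recipe, then their ratio, with intervals reflecting clustering by mouse. A convincing increase without nucleotides means your original rate understated the circuit.

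Fill and reconstruct the cells as you go. Contacts are not always synapses, but finding many between unresponsive pairs argues against blaming cut axons.

Next, use your camera for an estimate without pipettes. Express a soma-targeted voltage indicator sparsely and image at 1 kHz, using room temperature to make spikes easier to detect. Require ten or more spontaneous spikes from every source and target. Align each target's signal to the source's spikes, average it, and divide by the target's own spike height.

Count fast-rising, slowly decaying responses beginning within about 2 ms after the spike. Drop noisy directions and those with optical cross-talk, which is common within 50 µm, from both the hits and the total. Verify that unconnected neighbours show nothing and that AMPA receptor blockade abolishes responses. Imaging samples active cells and will overlook weak inputs.

Until these checks are done, present 4/480 as a detection rate and give the recipe.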